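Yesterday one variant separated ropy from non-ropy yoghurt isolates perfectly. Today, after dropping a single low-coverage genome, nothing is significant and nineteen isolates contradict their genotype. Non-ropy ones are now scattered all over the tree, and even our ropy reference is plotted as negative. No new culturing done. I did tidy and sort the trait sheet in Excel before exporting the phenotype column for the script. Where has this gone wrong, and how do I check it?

Most likely the Excel sort has put your phenotypes against the wrong isolates. Dropping one genome can't change your reference's recorded phenotype, so its appearing as negative points to a labelling error, and yesterday's result is probably recoverable.

There are three ways this could have happened. Since you exported just the phenotype column, my best bet is that the script matches by row position, and the sorted values no longer follow the genome order. Next, you may have sorted one column without the others, scrambling the sheet itself. Finally, the dropped genome may still have a row in the trait file, or the wrong row was removed, shifting later values by one.

To tell them apart, save copies of everything and look up the ropy reference and a few of the nineteen in today's sheet. If they're wrong there, the sheet is scrambled, so restore it from version history or your lab records, as sorting again won't repair it. If they're right, put the exported column beside the sample list in the order the script uses. A different order implicates the sort, while an extra row or mismatches beginning at the dropped isolate indicate a shift. If everything lines up, check whether tidying changed the trait coding, the header or the isolate names.

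Then rerun yesterday's untouched inputs to confirm that you get the original result, and remove the low-coverage isolate by ID within the script. A perfect separation must remain perfect among the remaining isolates if their calls are unchanged, although the p-value may shift a little. If you can't recover the old file, rebuild it from the original ropiness scores, never from the genotypes. There's no need to reculture unless those records are gone too.

From now on, export IDs and phenotypes together and join on ID. Have the script stop if any ID is missing or duplicated, or if the reference isn't ropy.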